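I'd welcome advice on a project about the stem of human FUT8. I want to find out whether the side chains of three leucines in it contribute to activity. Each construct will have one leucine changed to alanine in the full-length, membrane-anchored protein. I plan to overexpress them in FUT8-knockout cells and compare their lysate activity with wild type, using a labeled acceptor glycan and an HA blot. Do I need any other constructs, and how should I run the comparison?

Your constructs are the right ones. Extra designs are needed when the whole FUT8 stem is exchanged for a flexible linker, because the linker's length then changes the answer. A glycine-serine chain of the native residue count gives about half the activity per amount of enzyme, while one roughly half as long gives full activity. You are changing one residue at a time, which keeps the count and introduces no flexible repeat. There is no linker length to choose, and point substitutions directly address a question about side chains.

1. Make the three mutants in the same vector as wild type, with the same tag in the same position, and verify each by sequencing.
2. Transfect the knockout cells with each mutant, wild type and empty vector in parallel. Do this three times independently, so that you can tell a mutant's effect from variation between transfections.
3. Prepare all lysates in the same way. Assay them at the same donor and acceptor concentrations, over a period in which product accumulates linearly.
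4. Quantify the enzyme in each lysate on an unsaturated HA blot, counting any clipped forms along with the intact protein.
5. Subtract the empty-vector background, divide activity by the amount of enzyme, and express the result relative to wild type from the same transfection. This keeps a scarce mutant from being mistaken for a slow one.
6. Report abundance beside normalized activity, since a substitution can alter either.

A mutant that reproducibly matches wild type shows that its leucine side chain is not individually required for activity under your conditions. A reproducible drop shows that the substitution impairs activity, although the assay won't tell you how. Go ahead with the three alanine mutants as planned.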